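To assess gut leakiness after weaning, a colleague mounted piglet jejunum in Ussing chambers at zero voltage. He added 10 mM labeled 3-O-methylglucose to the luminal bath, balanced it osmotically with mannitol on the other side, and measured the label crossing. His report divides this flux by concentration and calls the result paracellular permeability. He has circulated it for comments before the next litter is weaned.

The report supports only apparent total permeability. SGLT1 carries this sugar, and even a depleted, saturated carrier population can outpace diffusion. In matched tissue, he should swap the two bath solutions, including the label, and keep the voltage at zero. The flux can be called passive only if the directions agree. If absorption is greater, subtracting reverse flux estimates the active part, and dividing reverse flux by 10 mM estimates passive permeability. That estimate will still overstate the paracellular route if sugar crosses backward through cells or damaged edges.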